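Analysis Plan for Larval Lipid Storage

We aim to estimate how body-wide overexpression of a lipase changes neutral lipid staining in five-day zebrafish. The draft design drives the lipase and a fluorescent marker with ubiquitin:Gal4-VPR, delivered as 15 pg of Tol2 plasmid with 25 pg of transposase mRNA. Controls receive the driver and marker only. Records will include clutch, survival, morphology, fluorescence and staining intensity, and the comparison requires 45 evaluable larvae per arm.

Both arms will instead use QF-VPR with QUAS responders. Most embryos tolerate this driver, whereas VPR joined to Gal4's DNA-binding domain should leave almost none alive at the drafted dose. Increasing enrolment would probably select weak expressers and understate any lipase effect.

A dose pilot with transposase will estimate the fraction of injected embryos that are healthy and fluorescent on day five. Each arm will enrol 45 divided by its fraction, plus a margin. A fraction near zero will trigger redesign. We will verify lipase overexpression before comparing staining within clutches.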